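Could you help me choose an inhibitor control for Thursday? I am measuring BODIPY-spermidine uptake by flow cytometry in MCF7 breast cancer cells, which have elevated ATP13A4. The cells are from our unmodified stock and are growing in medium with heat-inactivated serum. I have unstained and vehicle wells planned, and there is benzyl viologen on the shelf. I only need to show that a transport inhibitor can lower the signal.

Your fluorescence arises as cells take up the probe through their native transport system. Benzyl viologen can fail when overexpressed ATP13A4 drives uptake, which calls for the competing substrate methylglyoxal bis(guanylhydrazone). Your cells are unmodified, however, and native uptake in this line responds to benzyl viologen, so go ahead with it. Pretreat at 1 mM for 90 minutes, add 1 µM BODIPY-spermidine for two hours, wash and run the samples. Subtract unstained background and compare live treated cells with vehicle. Report the decrease as inhibitor-sensitive uptake, without assigning it to one protein.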